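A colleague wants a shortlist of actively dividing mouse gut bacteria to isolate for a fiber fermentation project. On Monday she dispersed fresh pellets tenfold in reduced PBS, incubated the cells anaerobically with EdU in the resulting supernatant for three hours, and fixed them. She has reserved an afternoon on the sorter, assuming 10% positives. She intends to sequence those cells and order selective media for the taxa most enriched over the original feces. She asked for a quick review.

The shortlist would probably be built from background events. Diluted fecal supernatant supports essentially no EdU labeling, so the assumed 10% is unlikely to be there, however long she sorts. She can check by clicking an aliquot and inspecting it on a cytometer.

She should repeat the incubation with fresh cells in equal volumes of supernatant and reduced BHI containing hemin, using 20 µM EdU for three hours at 37°C. This mixture labels much like pure broth. She also needs a clicked no-EdU control for background and a pure-broth control to distinguish medium failure from staining failure. Sorting time is then the target count divided by the product of background-corrected labeled fraction, event rate and recovery.

She should sequence the starting community, the whole incubated community, the positives and the sheath fluid. Enrichment must be judged against the incubated community, because handling shifts composition.

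The resulting list will reflect replication potential in this medium and favor abundant, fast growers. Some Bacteroides grow without labeling, so absence alone should not disqualify a candidate.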